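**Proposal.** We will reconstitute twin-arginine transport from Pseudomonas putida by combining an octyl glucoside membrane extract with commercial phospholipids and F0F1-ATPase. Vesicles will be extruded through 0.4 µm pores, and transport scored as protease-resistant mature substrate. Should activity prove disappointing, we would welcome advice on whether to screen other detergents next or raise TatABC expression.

**Review.** Both fallbacks assume that everything important travels from the original membrane into the artificial one. A component can be recovered intact and still do little, because its activity relied on something beside it. In one variant of alpha-1-antitrypsin, a fucose sugar favours binding to elastase, but trimming the sugar chain's tips erases the benefit. The fucose remains, but probably acted through those tips.

Your translocase could likewise arrive without a helper and be judged inactive. E. coli Tat tolerates octyl glucoside, but even extracts of active membranes need the glycolipid MPIase restored. Whether P. putida has such a requirement is untested, and I would check before trying either fallback.

Fuse in liposomes bearing purified E. coli MPIase and dioleoylglycerol, to about 5% each of final phospholipid, by freezing, thawing and sonicating three times. If MPIase supplies what is missing, these vesicles should outperform ones given dioleoylglycerol alone. Score protected full-length precursor too, since rebuilt vesicles may transport without cleaving the signal.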